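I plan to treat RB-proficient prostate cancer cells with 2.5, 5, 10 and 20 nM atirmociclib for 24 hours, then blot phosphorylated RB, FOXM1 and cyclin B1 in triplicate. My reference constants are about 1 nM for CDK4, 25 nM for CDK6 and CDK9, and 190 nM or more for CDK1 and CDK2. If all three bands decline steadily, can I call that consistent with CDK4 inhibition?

Best answer: Crediting one target is risky when a drug disturbs something else behind the readout, as when streptomycin, used to block chloroplast protein synthesis, also slows a leaf's pigment recovery. At a few micromolar, atirmociclib can let FOXM1 and cyclin B1 rebound, probably because other CDKs are inhibited and cells accumulate in G2/M.

That requires enough drug to reach those kinases. Your highest dose is roughly tenfold below the CDK2 constant, and cellular ATP raises the requirement further. So yes, you can. Normalise to loading and vehicle, plot the ordinary descending curve, and report it as consistent with CDK4 inhibition.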